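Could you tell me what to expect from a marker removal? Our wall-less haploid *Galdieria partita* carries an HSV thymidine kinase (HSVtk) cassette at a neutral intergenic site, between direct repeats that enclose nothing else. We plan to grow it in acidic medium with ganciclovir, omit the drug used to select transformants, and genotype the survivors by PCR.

Excision shouldn't cost you an essential gene, since the repeats enclose only the cassette.

Your plan does rely on a drug killing every cell, or nearly, that keeps a marker. Such pairings can fail when moved to another host, leaving rare recombinants buried among dividing cells. That happens, for unknown reasons, in the related alga *Cyanidiococcus*, where ganciclovir barely slows marker-bearing cells and 5-fluoro-2′-deoxyuridine is used instead.

For that trouble to arise, though, the host must tolerate the pairing, and *G. partita* is a species in which ganciclovir is known to work. Expect cells retaining HSVtk to be selected against and recombinants to grow out. Keep ganciclovir at your usual *Galdieria* dose, isolate clones, and confirm excision by PCR as planned.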